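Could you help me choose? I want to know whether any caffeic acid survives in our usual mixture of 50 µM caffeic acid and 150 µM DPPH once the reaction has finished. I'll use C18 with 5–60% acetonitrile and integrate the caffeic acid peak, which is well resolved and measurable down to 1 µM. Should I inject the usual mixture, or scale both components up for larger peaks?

You are sending a reactive molecule through an analysis that can change it, which misleads whenever the answer rests on that molecule or its product. Crystallographers face this when a bound N-oxide rearranges, probably under the X-rays used to observe it. In your case, the water-rich gradient will reduce leftover DPPH and may erase its peak. Anyone quantifying the radical would need to find where that loss becomes minor, starting around 2.5 mM.

Your answer, however, comes from the separate caffeic acid peak, and the reaction is over before injection. Losing spare radical afterwards cannot change how much caffeic acid survived. Inject the usual mixture, since that is the one you care about, and read its caffeic acid against your ordinary standards.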